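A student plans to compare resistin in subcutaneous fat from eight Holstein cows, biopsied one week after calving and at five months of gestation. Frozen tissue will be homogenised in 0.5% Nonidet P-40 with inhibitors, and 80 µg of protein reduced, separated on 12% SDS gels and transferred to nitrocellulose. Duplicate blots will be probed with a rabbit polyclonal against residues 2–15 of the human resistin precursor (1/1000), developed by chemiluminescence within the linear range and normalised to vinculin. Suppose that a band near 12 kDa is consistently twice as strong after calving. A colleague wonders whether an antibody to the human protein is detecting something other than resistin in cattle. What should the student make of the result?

Let's start with the species question. Human and bovine resistin are similar enough that a polyclonal could well cross-react, so that alone wouldn't trouble us much. But look where this peptide sits. Resistin is secreted, and roughly its first 18 residues form a signal peptide, removed as the chain enters the endoplasmic reticulum. Residues 2–15 lie within it. Even with a perfect bovine match, mature resistin lacks the epitope, and uncleaved precursor should be very scarce.

What else could give us 12 kDa? On a 12% gel, small proteins crowd near the dye front, so size says little. Antibodies to a hydrophobic peptide could bind an unrelated protein, and haem proteins such as cytochrome c or haemoglobin subunits can themselves drive chemiluminescence. Fat being mobilised after calving could plausibly contain twice as much of such a protein relative to vinculin, and duplicate blots would faithfully reproduce that.

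So we have a consistent change in an unidentified band, probably not resistin, and we shouldn't report that resistin doubles. We should confirm the immunogen's numbering, run a blot without primary antibody, and repeat on a Tricine gel using an antibody to the mature chain, validated against recombinant mature bovine resistin. Targeted mass spectrometry would also settle it.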